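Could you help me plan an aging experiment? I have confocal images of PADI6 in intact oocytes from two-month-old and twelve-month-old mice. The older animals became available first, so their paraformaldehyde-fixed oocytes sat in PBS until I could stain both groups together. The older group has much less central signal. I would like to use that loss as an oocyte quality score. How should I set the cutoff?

Hold off on the cutoff, because age and storage are confounded. After paraformaldehyde fixation, a single night in buffer can leave PADI6 looking bright at the edge and depleted in the center. Longer antibody incubation will not recover the center, since it creates the same false ring.

Collect both ages afresh and finish each batch that day. Use 30 minutes of 4% paraformaldehyde, a wash, and 30 minutes of 0.5% Triton X-100. After brief blocking washes, stain with primary for one hour at room temperature. Wash, give the secondary an hour, wash, and mount. Calculate mean cortex intensity over mean interior intensity from unsaturated equatorial planes, leaving out the nucleus. Normal germinal vesicle oocytes should come out close to one.

Not every lab sees this effect, so test it by storing some young oocytes overnight before staining. If their ratio climbs, storage can mimic your aging signal. Develop the score only if an age difference persists with immediate staining and sections confirm it.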